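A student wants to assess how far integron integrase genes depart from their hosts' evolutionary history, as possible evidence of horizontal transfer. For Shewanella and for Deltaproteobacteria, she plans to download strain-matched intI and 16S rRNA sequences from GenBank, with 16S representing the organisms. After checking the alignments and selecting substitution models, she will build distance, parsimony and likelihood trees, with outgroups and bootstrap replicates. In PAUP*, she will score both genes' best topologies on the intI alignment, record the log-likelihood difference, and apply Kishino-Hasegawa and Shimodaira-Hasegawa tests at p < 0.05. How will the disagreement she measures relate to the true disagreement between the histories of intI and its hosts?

Suppose she gets good alignments, agreement among methods and significant tests, yet wrongly infers transfer. The step those checks cannot see is treating the estimated 16S tree as the true host history. Both tests take that topology as fixed, so its errors count as conflict with intI.

That is likely here, especially in Shewanella, where close species differ at few 16S positions and the multiple copies within a genome can differ and recombine. A faster-evolving protein gene can reject a few wrongly resolved branches decisively, even if inherited vertically. Deltaproteobacteria offer more 16S signal, though deep branches remain uncertain. Also, the best intI tree wins on its own alignment by construction, which biases the Kishino-Hasegawa test. Shimodaira-Hasegawa addresses that selection only with an adequate candidate set, and doesn't repair the reference.

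Her measurement will therefore probably overstate the true disagreement, and significance alone won't establish transfer, although some transfer may well be real. I'd have her run the same comparison with gyrB, rpoB and recA from the same strains, allowing for alignment length, and use a concatenated core-gene tree as the host reference. The persuasive evidence would be well-supported intI conflicts beyond those that ordinary genes show.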